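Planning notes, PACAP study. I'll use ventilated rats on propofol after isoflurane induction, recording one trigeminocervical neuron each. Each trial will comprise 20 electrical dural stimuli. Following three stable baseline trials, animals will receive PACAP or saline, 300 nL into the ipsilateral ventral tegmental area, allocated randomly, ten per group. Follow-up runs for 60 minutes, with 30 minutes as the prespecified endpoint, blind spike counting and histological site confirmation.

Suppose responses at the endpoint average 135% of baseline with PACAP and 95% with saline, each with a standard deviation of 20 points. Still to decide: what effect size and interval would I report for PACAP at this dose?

With one neuron per rat, there are ten independent observations per group. The relevant comparison is PACAP against saline at 30 minutes, which gives 135 − 95 = 40 percentage points of baseline.

Could pushing 300 nL into a small midbrain nucleus itself alter trigeminal responses? To account for this difference, the disturbance would have to be much greater in the PACAP animals, yet both groups receive the same volume at the same confirmed site, with random allocation. The saline mean of 95% also suggests that injection, anaesthesia and elapsed time together have little net effect. Subtracting the saline response already allows for them, so no further correction is needed.

The standard error of the difference is 20 × √(1/10 + 1/10), or 8.94 points. With 18 degrees of freedom, the critical t value is 2.10, making the 95% margin 18.8 points. The test statistic is 4.47, corresponding to a two-sided p of about 0.0003. The standardised difference is 40/20 = 2.0, or about 1.9 with the small-sample correction, although the original units are easier to interpret.

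I would report that PACAP at this dose increased dural-evoked responses at 30 minutes by 40 percentage points of baseline relative to saline, with a 95% confidence interval of 21 to 59 points.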